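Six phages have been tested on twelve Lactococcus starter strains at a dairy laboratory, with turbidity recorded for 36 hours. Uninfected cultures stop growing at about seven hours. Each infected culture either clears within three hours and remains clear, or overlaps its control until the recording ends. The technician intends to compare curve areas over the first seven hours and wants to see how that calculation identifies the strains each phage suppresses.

Area under a turbidity curve sums biomass over time, so the fraction a phage removes is v = 1 − infected area/control area. Ending at stationary phase misleads when lysis comes later, in which case a fixed 24-hour window is needed. Here, every culture that lyses has done so by three hours, and the rest match their controls throughout. The first group therefore gives a large v by seven hours, while the second gives about zero in any window. Integrate to seven hours as planned, and count pairs whose v clearly exceeds control variation.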